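Can blocking a protein's destruction leave you with less of it? With long, heavy doses of a proteasome inhibitor, it can, because the introduced gene's messenger RNA also falls, for unknown reasons. More generally, a measurement relies on steps assumed to be constant, and a treatment may change them.

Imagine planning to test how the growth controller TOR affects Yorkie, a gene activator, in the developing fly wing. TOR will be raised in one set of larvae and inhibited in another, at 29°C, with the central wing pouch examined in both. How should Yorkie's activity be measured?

This too is a far-reaching intervention, liable to break the link between an activity and its customary signs. TOR takes the inhibitor's place, and Yorkie's products or location replace the protein measurement. Raising TOR could falsely suggest that Yorkie is off, and inhibiting it that Yorkie is on.

High TOR lowers two target products, DIAP1 protein and bantam microRNA activity, without detectably weakening Yorkie. Low TOR makes Yorkie more nuclear and less phosphorylated, although its DNA binding and output fall. The evidence is limited, but it favours measuring several transcriptional reporters, verified by Yorkie knockdown, and settling disagreements by measuring Yorkie bound at the diap1 enhancer.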